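Can a helpful ingredient take something that an experiment needs? Chemists joining two molecules with iodine add a base to help. One such base, tetramethylpiperidine, resembles the intended amine partner enough to grab the reactive intermediate itself, so by-products accumulate and the yield falls.

Microbiologists meet something similar when a bacterium makes a distant fungus produce pigment. Feed the fungus well and the colour barely shows, possibly because more cells share the chemical signal. Both cases suggest too many claimants on a fixed supply.

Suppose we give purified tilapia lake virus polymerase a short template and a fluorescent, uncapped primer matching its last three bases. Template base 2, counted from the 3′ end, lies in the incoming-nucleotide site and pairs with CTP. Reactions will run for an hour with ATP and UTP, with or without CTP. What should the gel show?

Here too, an addition wants something already in use, and the weaker claimant usually suffers. The scarce item is the incoming-nucleotide site, called +1. This enzyme keeps base 3 in a separate pocket, so the primer sits badly, and CTP probably displaces it much as the chemists' base diverts their intermediate. Expect a weak band without CTP and none with it, which could be mistaken for a contaminated nucleotide stock. No unprimed RNA appears to betray the rival.

Chemists can swap their base, but full-length RNA requires CTP, so the primer must change. Choose its overlap by where the enzyme holds the template, even if that means fewer base pairs. Use two matches, ending opposite base 2. Test with ATP and UTP, then add CTP, then use all four nucleotides, and accept the primer only if product persists throughout.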